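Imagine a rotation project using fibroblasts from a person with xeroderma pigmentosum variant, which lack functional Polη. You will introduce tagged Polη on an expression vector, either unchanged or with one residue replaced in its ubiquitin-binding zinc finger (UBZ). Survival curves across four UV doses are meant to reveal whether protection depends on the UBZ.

1. What could these curves miss?

They could miss substantial UBZ-independent rescue. A point mutant can accumulate poorly on chromatin and protect far less than a nuclear-targeted truncation lacking the entire domain.

2. What should you add?

Test residues 1–511 with a nuclear localization signal, matching expression and targeting across constructs. Measure each protein's chromatin association by fractionation.

3. What if only the truncation protects?

Either design could mislead, since the mutation might have side effects or the truncation might bypass a real need. Conclude that the requirement depends on the construct.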